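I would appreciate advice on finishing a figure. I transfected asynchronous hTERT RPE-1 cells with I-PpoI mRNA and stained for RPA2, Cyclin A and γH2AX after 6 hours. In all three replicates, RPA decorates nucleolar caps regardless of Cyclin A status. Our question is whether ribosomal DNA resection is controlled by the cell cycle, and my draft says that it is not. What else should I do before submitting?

Repeat the experiment with fixation at 0, 1, 2, 4 and 6 hours, and base your claim on the 1–2 hour samples. If you can add only one, take 2 hours, when most nucleoli already have caps.

At that stage, substantial RPA is almost exclusive to S/G2. G1 cells acquire it from about 4 hours, so your replicates all share a timing that can conceal the difference. They establish only that both groups eventually accumulate RPA.

First verify equivalent early damage with γH2AX and, ideally, nuclease staining. Define positivity using catalytically dead I-PpoI, including foci in the nucleolar interior and at the edge. Graph RPA-positive damaged cells over total damaged cells for each group. Check that MRE11 inhibition reduces the signal and that RPA2 Ser4/Ser8 phosphorylation accompanies it.

Read the window from your own curves, as it differs among lines. If an early gap closes, write that prompt resection depends on stage and G1 resection emerges after prolonged exposure. Persistent breaks from recutting might explain this, but these curves cannot exclude intrinsically slow G1 resection.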